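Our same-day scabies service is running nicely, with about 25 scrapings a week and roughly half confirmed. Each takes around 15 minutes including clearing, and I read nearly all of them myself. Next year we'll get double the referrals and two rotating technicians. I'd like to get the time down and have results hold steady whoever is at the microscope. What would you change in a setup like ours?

I would put most of the effort into choosing the lesion and standardising the read, because a well-aimed, thin scraping is both quicker and easier for a newcomer. At your current pace, 50 a week is 12.5 hours, so first time a week's cases to see how much is sampling, waiting and reading.

1. Target burrows with a dermatoscope. Look for the dark triangle at the leading end and scrape there, sampling up to three lesions. If referrers collect the samples, they need this training most.
2. Try mineral oil in place of clearing. It can be read immediately and preserves faecal pellets. Compare it with your present method on 30 to 50 patients before switching, and keep 10% KOH for thick or crusted material. If you prefer to clear everything, stagger slides so that one clears while you read another.
3. Fix the search and the stopping rule. Use one coverslip size, such as 22 × 22 mm, scan in overlapping rows at 100×, and confirm at 400× when needed. Stop at the first unequivocal finding, but cover the whole area before reporting a negative.
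4. Write down what counts, with separate tick boxes for mites, eggs, mite fragments, eggshell fragments and piles of pellets. Blades cut mites apart and hatching breaks shells, so the only evidence is often a leg, a spiny piece of body or a V-shaped or boat-shaped shell that a newcomer may dismiss as debris. Keep bench photographs of all five beside mimics such as bubbles and fibres. Report scant samples as inadequate, and send doubtful or pellet-only findings for a second opinion, photographing any slivers or irregular scraps before the slide is discarded.
5. Sign off each technician on about 40 slides read independently of you, aiming for at least 95% agreement, with a short refresher at each rotation. Start saving images and sealed slides now, especially sparse positives and those with only fragments.
6. Reread about 10% blind on the same day, favouring negatives, and track positivity by collector and reader each quarter. Your rate may fall simply because referrals broaden, so reader agreement is the better check.

If demand still outruns you, a clearly seen mite on dermoscopy by a trained examiner counts as confirmation under the IACS 2020 criteria, letting you reserve scraping for uncertain cases. An automated reader is unlikely to repay its cost at this volume.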